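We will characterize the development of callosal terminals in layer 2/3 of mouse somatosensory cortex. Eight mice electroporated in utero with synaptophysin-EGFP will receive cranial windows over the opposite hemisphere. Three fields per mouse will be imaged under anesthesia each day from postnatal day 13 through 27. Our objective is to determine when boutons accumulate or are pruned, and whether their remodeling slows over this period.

**Rationale.** We will not estimate formation or elimination from day-to-day correspondence between puncta. At these ages, puncta change position, split and merge on a scale of minutes, and a displaced bouton would contribute falsely to both rates. Greater travel in younger mice could then be mistaken for greater turnover. Size restriction is inadequate because large puncta are also mobile, and a wider tolerance would produce matches to neighbors.

**Primary outcome.** Daily stacks will provide net density change, which is unaffected by movement within a field.

1. Volumes will be relocated from vascular shadows. Puncta will be detected in 3D with locked parameters, chosen from a starting diameter range of 0.5–5 µm.
2. Sessions showing bone encroachment or a shift in mean punctum intensity will be excluded, because both affect detection.
3. Density will be D = count/volume, and percentage change will be 100 × (D₂ − D₁)/D₁. Noisy series will be averaged in three-day bins.
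4. Fields will be plotted individually, then modeled as nested within mice.

**Secondary outcomes.** Individual puncta will be followed only in rapid recordings.

1. On days 14, 20 and 26, we will acquire stacks at 30-second intervals for 20 minutes.
2. Steps in 3D tracks exceeding 0.1 µm/s will count as movement, provided this threshold clears stationary jitter.
3. The proportion moving within five minutes will be reported for small and large puncta, with the boundary set by a Gaussian mixture fit to diameters.
4. Mobile puncta will be described by speed, path length/movie duration and net displacement/movie duration.
5. Splitting and merging will each be expressed as 100 × events/(puncta × minutes).

**Interpretation.** Constant density will not be taken as absence of turnover. Lacking a postsynaptic label, we will not equate puncta with synapses. Existing evidence on mobility is sparse, and its effect on daily rates is unquantified. Any later use of daily matching will require our recordings to show negligible displacement beyond the matching radius at that age.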